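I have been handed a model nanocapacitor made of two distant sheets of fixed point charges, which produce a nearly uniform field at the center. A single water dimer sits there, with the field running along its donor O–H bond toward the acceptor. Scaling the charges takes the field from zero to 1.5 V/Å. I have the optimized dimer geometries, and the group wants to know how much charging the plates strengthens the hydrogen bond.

Reading off the H···O distances would be quick, but that length can plateau while polarization strengthens the binding. I need the energy it takes to separate the molecules with the plates still charged.

At each setting, I will follow the same dimer conformer with automatic reorientation off. I will also optimize a lone water molecule between the same plates, with its dipole aligned. This matters most, because a field-free reference would count each molecule's own stabilization as bonding.

After removing the sheets' own Coulomb energy from every total, I will use basis-set-extrapolated CCSD(T) energies to form D(F) = 2E_water(F) − E_dimer(F). Larger D means stronger binding, and it includes the cost of deforming and turning the molecules.

For support, I will plot the donor stretch shift, ν(F) − ν(0), against D, using the lone molecule's shift as a control. A growing red shift should track binding qualitatively above about 0.5 V/Å. Near that field, it can appear while binding slightly weakens, so the energy decides. The onset is only coarsely known, so I will add settings around it.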